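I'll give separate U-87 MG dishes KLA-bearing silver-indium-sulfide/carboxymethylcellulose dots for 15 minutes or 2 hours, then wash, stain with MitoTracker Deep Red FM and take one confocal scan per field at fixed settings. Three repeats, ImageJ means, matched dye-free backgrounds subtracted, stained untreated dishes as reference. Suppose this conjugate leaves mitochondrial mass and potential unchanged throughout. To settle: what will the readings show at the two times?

Let's ask what each component could do to the signal besides its intended job. The laser can bleach MitoTracker, but to make the two-hour reading lower, it would have to give those cells more exposure. We use separate dishes, stain after treatment and scan each field once, so the longer incubation adds no illumination of the dye.

The dots have broad emission that could reach the far-red channel and increase with uptake. Our dye-free backgrounds, matched for conjugate and incubation time, subtract that contribution. The dots could also absorb light or quench the dye, but a cell layer has negligible optical thickness, and quenching requires contact within nanometres for a sizeable share of dye molecules.

The anionic cellulose coating could bind the cationic dye, but we wash away the free conjugate before staining, leaving little to compete with mitochondria. KLA could alter uptake by depolarising mitochondria, but we have assumed that potential and mass stay constant.

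We should therefore see essentially the same background-corrected intensity at 15 minutes and 2 hours, with both near 100% of the stained untreated reference, within ordinary dish-to-dish scatter.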